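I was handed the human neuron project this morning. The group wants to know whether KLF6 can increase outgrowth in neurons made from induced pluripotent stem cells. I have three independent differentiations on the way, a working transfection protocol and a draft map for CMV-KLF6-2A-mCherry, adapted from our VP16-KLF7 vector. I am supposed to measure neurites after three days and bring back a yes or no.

Could I believe a no from that map? I don't think so. In rat cortical neurons, placing KLF6 ahead of 2A-mCherry can wipe out over half of its effect, even though VP16-KLF7 works there. A flat result would leave me unable to tell unresponsive human cells from a weak construct.

A western would not settle it. The cause might be the residues left by 2A, incomplete separation or reduced expression, and a band of the expected size does not demonstrate activity.

So I will redraw the map as wildtype KLF6 ending at its native stop. EGFP goes on its own plasmid, making up 0.2 µg of each microgram of DNA. The other 0.8 µg will be KLF6 or the matching EBFP vector. I will stain to verify that green cells have extra KLF6, trace βIII-tubulin in at least 200 per condition, and treat each differentiation as one replicate.

I don't know whether human neurons show the same penalty. If anyone wants the red construct, it must first match untagged KLF6 in neighboring wells.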